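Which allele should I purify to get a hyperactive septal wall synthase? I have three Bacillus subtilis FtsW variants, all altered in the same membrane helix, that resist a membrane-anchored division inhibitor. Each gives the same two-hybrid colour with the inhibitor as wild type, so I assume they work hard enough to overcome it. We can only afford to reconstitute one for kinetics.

Hold off on purification, because you may have no hyperactive allele. A helix substitution can stop an inhibitor reaching the septum without visibly changing the full-length two-hybrid signal. You could spend months reconstituting an ordinary enzyme that simply escapes its inhibitor.

Make each allele the sole copy at the native locus. Image tagged inhibitor with a separate ring marker and count the fraction of rings it occupies, checking by blot that the fusion is intact and equally abundant.

Then use truncations to find a stable inhibitor segment that localizes by itself, whether or not it blocks division. If you find one, repeat your two-hybrid assay with it beside the full-length protein, and confirm by co-immunoprecipitation from Bacillus. Also measure cell lengths without inhibitor.

Unoccupied rings, reduced segment binding and normal length point to impaired recruitment, so drop those alleles. Prioritize one that makes cells short, especially if it still recruits inhibitor. Nobody knows how often the plate assay misleads, which is why each allele needs checking.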